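In egg-grown influenza A vaccine reassortants, a stock assigned one parent's segment by restriction digests (RFLP) occasionally shows both parents' versions on ordinary Sanger sequencing. Nearly all of these vaccine reassortants also carry amino acid differences from the parental sequences. If you attribute a phenotype to a segment from RFLP alone, you risk crediting it with the effect of a second population or an unnoticed mutation.

The source of the mixed signal is not established. Cloning by limiting dilution could leave two populations, one of which the digest misses, but contamination or testing different passages could give the same result. The amino acid differences probably reflect selection of variants in eggs.

Expect mutations in H1N1, H2N2 and H3N2 stocks made by classical reassortment in eggs. Mixed signals occur in the PB1 segment of H1N1 and H3N2 stocks, but a phenotype can depend on any segment, so examine all eight. For cell-grown reassortants or other segmented viruses, run the same check before assigning a phenotype.

RFLP with proper controls is still enough to show that a given parent's segment is present. Testing a stock as it stands is also right when the conclusion concerns only that stock, such as one seed lot's yield.

Sanger sequencing is one way to reveal both problems. Use the passage you phenotyped, alongside your actual parental stocks, and inspect the raw traces wherever the parents differ. Both alleles at several sites along a segment mean that the sample is mixed. Repeat the sequencing on freshly extracted RNA, with a no-template control, to separate a mixed stock from a handling artefact. If the traces are still mixed, first try plaque purification, then genotype and phenotype several subclones.

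A clean trace excludes mixture only down to your detection limit, which you can measure with known parental mixtures. For an additive readout, the hidden fraction needed to explain your result is f = (observed − A)/(B − A), where A is the assigned parent's value and B the other parent's, on a linear scale. With a clean trace, dismiss mixture only when f clearly exceeds that limit. Do not apply this to growth assays in which a rare population can take over.

Subclones share their founder's mutations, so also compare independently derived reassortants, checking their sequences because separate crosses often share mutations too. Before crediting a segment, sequence the stock you actually tested and confirm that the phenotype follows that segment across verified clones.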